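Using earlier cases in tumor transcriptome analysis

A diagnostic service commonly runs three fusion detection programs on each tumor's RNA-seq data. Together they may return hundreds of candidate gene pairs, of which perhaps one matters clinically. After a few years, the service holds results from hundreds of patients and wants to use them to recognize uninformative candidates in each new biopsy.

Filter on agreement between programs before filtering on frequency, and record which programs support every pair. Pooled counts allow one program's repeated errors to disguise a genuine fusion as a common artifact. Begin by requiring two votes per sample. Define frequency as past patients with that agreement divided by patients analyzed. Discard pairs above a cutoff comfortably exceeding the commonest driver's prevalence, initially 10%, unless they are known to be pathogenic. If one program alone reports a pair frequently, judge it on the others' evidence. Because this frequency rule rests mainly on reasoning, verify it with diluted positive controls.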